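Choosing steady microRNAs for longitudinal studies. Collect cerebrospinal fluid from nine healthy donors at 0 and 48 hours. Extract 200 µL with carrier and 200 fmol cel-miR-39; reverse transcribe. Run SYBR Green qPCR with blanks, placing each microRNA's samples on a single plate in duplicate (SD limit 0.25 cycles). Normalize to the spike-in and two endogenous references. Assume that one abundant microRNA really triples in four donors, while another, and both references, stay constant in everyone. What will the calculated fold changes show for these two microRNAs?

Each fold change compares a donor's normalized value at 48 hours with their own baseline, so an error matters only if it differs between those samples. Running different microRNAs on different plates is harmless here, because all samples for a given assay share a plate and its offset cancels. Differences in recovery are tracked by the normalizers, and since both endogenous references really are constant, normalization will neither absorb the rise nor create a change in the steady microRNA.

The spike-in deserves a look, since 200 fmol is about 10¹¹ molecules and will amplify very early. It is only around 1.4 ng of RNA, so it is unlikely to exhaust the reverse transcription, but automatic baseline fitting could misplace its Ct. Check that the baseline window ends before its curve rises, and dilute the cDNA for that assay if necessary. Averaged equally with the two references, it would need an error of nearly five cycles between paired samples to erase a tripling, which is implausible.

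A tripling corresponds to about 1.6 cycles, well above the likely technical scatter of a few tenths of a cycle for an abundant target, where molecule sampling is negligible.

Expect the changing microRNA to show about threefold increases (log2 fold change near 1.6) in the four donors and values near one in the other five. The constant microRNA should be near one in all nine. Judge stability from the individual donors' values, because the geometric mean for the changing microRNA will be only about 1.6-fold.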